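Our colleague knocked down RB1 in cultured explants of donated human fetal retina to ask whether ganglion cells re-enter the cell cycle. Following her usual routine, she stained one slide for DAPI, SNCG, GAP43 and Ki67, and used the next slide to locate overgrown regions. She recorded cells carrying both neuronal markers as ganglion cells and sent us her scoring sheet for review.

Most people would likewise trust two ganglion markers. However, RB1-deficient cone precursors can express SNCG and transcribe GAP43, so their divisions could be credited to neurons that are actually dwindling. The next slide cannot settle any counted cell's identity.

We recommend restaining with a cone marker replacing GAP43. She could use CRX, provided it labels the overgrowth and spares control ganglion cells. She should score Ki67 through z-stacks among SNCG-positive, CRX-negative candidates and report double-positives separately. The evidence comes mainly from organoids, so she must measure the overlap in explants.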